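Seeing no separate peak of free DNA, an analyst might declare a plasmid completely packaged in lipid nanoparticles. But under capillary electrophoresis conditions suited to mRNA, free plasmid travels with the particles. It is present in the trace, hidden within a peak that has been given another name.

Brain immunoblots invite a related mistake. Secreted and full-length amyloid precursor protein migrate almost together, and an antibody against a shared domain detects both. Calling the whole band secreted protein overestimates secretion. Each method reports a sum as though it were one component, and does so reproducibly. Consider what this means for experimental design.

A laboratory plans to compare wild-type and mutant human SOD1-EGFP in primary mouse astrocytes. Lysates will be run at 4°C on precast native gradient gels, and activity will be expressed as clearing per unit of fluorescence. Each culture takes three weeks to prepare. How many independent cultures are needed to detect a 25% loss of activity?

A sample size calculation presumes that the measured band belongs to the fusion alone. Astrocytes, however, contain mouse SOD1, which the stain detects just as the antibody detects full-length protein. If it travels with the fusion, as plasmid does with particles, it will shrink the apparent defect, especially for a weakly expressed mutant. Replication would then give a precise but misleading estimate.

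In NSC-34 lysates on 7.5% Tris-glycine gels, SOD1-EGFP is too close to mouse SOD1 for accurate densitometry, and SOD1-tdTomato is adequately resolved. On a gradient gel, overlap remains a suspicion.

The laboratory should therefore pilot tdTomato fusions, retaining EGFP for imaging and denaturing immunoblots. Untransfected astrocytes and an inactive G85R fusion should give no clearing at the fusion positions, and the gel or run length must be changed if they do. Once the bands separate and both signals respond linearly to loading, variation among independent pilot cultures can set the number of replicates.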